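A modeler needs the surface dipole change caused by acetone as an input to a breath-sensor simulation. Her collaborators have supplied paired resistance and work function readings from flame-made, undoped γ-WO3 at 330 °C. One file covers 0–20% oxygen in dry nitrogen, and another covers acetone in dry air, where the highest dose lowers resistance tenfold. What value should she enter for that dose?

With an unchanged bulk, work function shifts combine band bending and the dipole term Δχ. Resistance depends exponentially on band bending, so

Δχ = Δφ − m_ref·kT·ln(R/R_air).

Her tenfold drop gives Δχ = Δφ + 120·m_ref meV. Oxygen ordinarily supplies m_ref, but on this material its resistance–work function curve can reverse direction, possibly through molecular adsorption. Unless both readings rise reversibly with oxygen, with ln R linear in φ, she should reject that calibration. She should then fit acetone alone to ln(R/R_air) = Δφ/(mkT) and simulate a range of plausible m_ref values, including one and that fitted m. Each 0.1 shifts her input by 12 meV.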